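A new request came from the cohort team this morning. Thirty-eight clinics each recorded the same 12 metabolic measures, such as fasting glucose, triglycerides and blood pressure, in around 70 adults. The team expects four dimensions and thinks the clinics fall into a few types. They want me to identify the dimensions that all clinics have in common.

Most analysts would run a PCA per clinic and demand congruence of .95. Yet noise and mixed components can make perfect sharing fail that test about as often as it passes, even after the best rotation. I couldn't rule anything out on a .89.

My plan is to standardize within clinics and model them jointly, giving some components one set of loadings while the rest vary between clusters of clinics. I'll compare explained variance with zero through four components tied. Those I can tie with hardly any loss are the ones I'll call common.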